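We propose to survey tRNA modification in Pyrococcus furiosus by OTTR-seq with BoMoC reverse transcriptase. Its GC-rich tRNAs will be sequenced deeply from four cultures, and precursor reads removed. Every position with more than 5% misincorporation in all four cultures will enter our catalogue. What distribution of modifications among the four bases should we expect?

Immature transcripts could dilute the signals, but you already exclude precursors. My concern is that every departure from the expected result counts as a discovery. Over many trials, routine faults can supply more such departures than biology does, and systematic faults survive repetition. Malaria geneticists meet this when they call a gene essential because its disruption keeps failing, although a bad construct fails every time.

Here the recurring fault is background misincorporation, which with this method is known to run higher at G and C. Expect a catalogue that exaggerates their modification, with reassuring agreement among cultures.

A flat 5% is not conservative, since apparently unmodified G and C sites often clear both it and a base-specific significance test. Please require adjusted p < 0.05 against each base's 75th-percentile rate, together with a rate above 10% for G/C or above 5% for A/U. Present the remaining significant sites as moderate-confidence candidates.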